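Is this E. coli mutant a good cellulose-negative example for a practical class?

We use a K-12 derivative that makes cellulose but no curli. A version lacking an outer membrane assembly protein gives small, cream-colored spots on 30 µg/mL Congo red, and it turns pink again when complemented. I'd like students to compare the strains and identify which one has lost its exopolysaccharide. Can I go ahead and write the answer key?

An answer key written now could call a strain cellulose-negative when it merely grows badly on Congo red. Staining concentrations can inhibit bacteria with a defective envelope, leaving small spots with little to color. Adding the gene back restores resistance, so the return of pink fits either explanation. How widely this happens is not established, but you can check your strain easily.

Make tenfold serial dilutions of the parent, mutant and complemented strain, and plate each in triplicate with and without Congo red. Work out the fraction recovered as colony-forming units per mL on dye divided by the same measure without dye. A clearly smaller fraction for the mutant reveals sensitivity that heavy spots may disguise.

Then grow them beside a known cellulose synthase knockout on two further media, one with calcofluor white and one with trypan blue. Try 50 and 20 µg/mL respectively, using less if growth is inhibited. The parent should stain clearly and the knockout poorly.

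Label your mutant as having reduced exopolysaccharide only if it grows comparably and both stains are weaker. Otherwise, give the class the synthase knockout.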